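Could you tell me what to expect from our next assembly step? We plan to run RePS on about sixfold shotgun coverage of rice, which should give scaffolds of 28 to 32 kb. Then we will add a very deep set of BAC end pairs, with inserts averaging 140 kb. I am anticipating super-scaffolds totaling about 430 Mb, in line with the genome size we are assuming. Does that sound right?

You could get nearly twice that span, however deep the BAC ends are. Your inserts jump several scaffolds at once, and those passed over probably end up in separate, interwoven chains, each treating the others' sequence as empty space. I would add a step.

1. Get the assembly of a close, collinear rice, such as japonica if yours is indica. Even a fragmented draft can serve.
2. Align your scaffolds to it, and join those that unique anchors put next to each other. Demand two or more pieces of evidence for every join.
3. Transfer order, orientation and rough spacing, but never sequence. Keep those gaps out of any genome size estimate, since they belong to the relative.
4. Now add the BAC pairs and anchor to the genetic map.
5. Compare the span, including gaps, with an independently measured genome size, and inspect marker order, remembering that markers cannot verify local joins.

From this whole procedure, expect megabase super-scaffolds largely consistent with the map, with about a tenth of the assembled sequence, very poor in genes, left unmapped. Schedule the alignment ahead of the BAC run.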